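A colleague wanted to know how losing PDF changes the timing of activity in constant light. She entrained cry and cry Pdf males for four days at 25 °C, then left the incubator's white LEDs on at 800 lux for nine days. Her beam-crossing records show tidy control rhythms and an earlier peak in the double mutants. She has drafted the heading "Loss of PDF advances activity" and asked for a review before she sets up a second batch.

The usual approach is to compare genotypes under one lamp setting and then replicate, but here the setting can determine the sign of the answer. The visual system still detects light without CRY, and removing PDF makes phase sensitive to brightness. An advance of several hours in bright light can become a similarly large delay in dim light. Tidy controls offer no protection, because cry flies barely respond to the change, and another batch at 800 lux would leave it hidden.

I recommend replacing that batch with the following series.

1. Assign about 30 flies of each genotype to each of roughly 30, 300 and 1,000 lux. This is the essential change. Measure at the tubes, keep entrainment and temperature the same, and note the lamp type and, if possible, irradiance.
2. Collect nine days, but obtain phase from the peak of a cosine fitted to each fly's second day. Double-mutant rhythms fade after four or five cycles, which undermines a long regression.
3. Report period and rhythmicity for every group. Over half the double mutants may score arrhythmic across days three to nine, and their period is about two hours shorter, so even day two includes drift.
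4. At each intensity, subtract the control circular mean from the mutant circular mean to get d, then calculate ((d + 12) mod 24) − 12. Negative values mean earlier activity.
5. Bootstrap individual flies to test whether that value changes with intensity. If neighboring settings differ by nearly twelve hours, direction is ambiguous, so add a setting between them.
6. Repeat everything, allowing for two or three hours of variation between runs.

The heading can stay only if the sign holds throughout. For now, she should write "Activity peaked earlier at 800 lux" and add that dimmer light may remove or reverse the difference. A claim about the clock itself would also need PER amplitude and localization in clock neurons.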